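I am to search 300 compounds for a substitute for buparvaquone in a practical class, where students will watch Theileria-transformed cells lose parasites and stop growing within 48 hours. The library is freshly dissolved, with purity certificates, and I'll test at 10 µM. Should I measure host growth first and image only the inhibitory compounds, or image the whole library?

Degraded stocks would be the obvious worry, but these are fresh and certified.

The first option does filter on an aftereffect, and activity without that aftereffect will slip past. I'm reminded of labelled nicotinic acid, which can raise the coenzyme NAD+ without passing on its label when the usual pathway is blocked. My equivalent is a compound that lowers Theileria load about as much as buparvaquone while the host grows normally for days. The library may well contain one, and I would miss it.

Would finding it change my choice? The students have to see growth stop within 48 hours, so it would fail the class's requirement however many parasites it removed. Every usable compound must pass the growth test.

I'll measure growth first, with vehicle and 50 ng/mL buparvaquone, and log the rejects as having no effect on host growth. Then I'll count parasite nuclei per cell for the inhibitory compounds alone.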